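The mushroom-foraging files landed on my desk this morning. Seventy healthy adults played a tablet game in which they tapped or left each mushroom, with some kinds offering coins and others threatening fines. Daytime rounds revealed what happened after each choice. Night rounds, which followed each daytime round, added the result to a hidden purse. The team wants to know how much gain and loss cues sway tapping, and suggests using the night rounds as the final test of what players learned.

Night-round choices are made by players who still know which mushrooms are promising or threatening but can no longer see what tapping achieves. They may feel less control and lean on Pavlovian responses, or they may just grow wary of tapping. Either way, I expect taps to fall mostly for mushrooms carrying fines. Night rounds could thus show nearly half again as much bias, even with better total scores, so I can't treat them as a neutral test.

I'll give the team separate day and night estimates. Each is the go-to-win minus go-to-avoid accuracy gap, added to the nogo-to-avoid minus nogo-to-win gap. Beside them I'll show how all four accuracies move, since a larger score can come from improved withholding as well as missed taps.

There isn't much evidence behind my forecast, so I'll test the difference within players, adjusting for round number and comparing each night with its neighboring days. Even a clear increase won't tell me why it happened. For the next batch, I'll ask for control ratings after every round.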